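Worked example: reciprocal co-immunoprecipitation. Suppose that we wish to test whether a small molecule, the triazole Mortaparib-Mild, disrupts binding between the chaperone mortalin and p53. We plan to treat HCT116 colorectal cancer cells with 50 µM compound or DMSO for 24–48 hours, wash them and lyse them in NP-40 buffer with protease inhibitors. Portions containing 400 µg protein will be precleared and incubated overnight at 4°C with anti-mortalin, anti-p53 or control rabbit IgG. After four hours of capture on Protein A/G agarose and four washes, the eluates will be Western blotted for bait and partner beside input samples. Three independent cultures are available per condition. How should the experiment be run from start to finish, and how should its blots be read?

Run the experiment as planned, and read disruption as less partner recovered per unit of bait in both directions, consistently across the three cultures.

Treat matched cultures with 50 µM compound or an equal volume of DMSO, and harvest each pair at the same time. Wash in cold PBS, lyse on ice, clarify and measure protein. Save about 5% as input, preclear, and incubate 400 µg portions overnight with each antibody or control IgG. Capture for four hours, wash four times and elute in hot SDS sample buffer. Run treated and control samples on the same gel, probing for mortalin at about 75 kDa and p53 at about 53 kDa. Use a conformation-specific secondary antibody or directly labelled primary, since IgG heavy chain runs near p53, and keep exposures unsaturated.

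Read the IgG lanes first, which should contain little of either protein. Next, confirm bait recovery and a clear partner band in the DMSO samples. Then calculate p53/mortalin for the mortalin pull-down and mortalin/p53 for the p53 pull-down. Express each relative to its paired DMSO value and show all three replicates.

Dividing by bait corrects for unequal capture, and reversing the pull-down guards against an effect peculiar to one antibody. The inputs matter because a day or two of treatment can change protein abundance. If p53 accumulates, mortalin per unit of p53 can fall simply because there is more free p53. That effect would not lower p53 per unit of mortalin, however, so the reciprocal design distinguishes the two explanations.

A fall in both ratios, without a matching loss of partner from the inputs, supports reduced mortalin–p53 association in treated cells. Unchanged ratios mean that no disruption was detected, while a fall in only one direction should be interpreted against the input levels.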